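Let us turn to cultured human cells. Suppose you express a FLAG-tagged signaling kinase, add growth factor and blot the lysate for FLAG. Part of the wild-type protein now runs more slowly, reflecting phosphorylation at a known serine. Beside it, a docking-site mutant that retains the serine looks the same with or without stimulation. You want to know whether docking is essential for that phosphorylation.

You cannot tell yet. A small phosphorylated fraction may be invisible, and the control proves only that you can see wild-type amounts. Immunoprecipitate from plenty of stimulated and unstimulated lysate containing phosphatase inhibitors, then blot separately for the phosphoserine and FLAG. Even a faint induced phospho-band counts if it repeats. Say "undetectable at this site" only with comparable recovery, responsive wild type, and blank alanine-mutant and vector controls. This approach rests on limited experience with yeast Chk1, where the input is about 10 mg, so dilute your wild-type sample to check sensitivity.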